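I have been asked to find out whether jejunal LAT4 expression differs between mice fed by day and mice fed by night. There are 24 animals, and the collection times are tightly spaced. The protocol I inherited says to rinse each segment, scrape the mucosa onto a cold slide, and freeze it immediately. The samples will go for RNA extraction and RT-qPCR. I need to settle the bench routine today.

The readout here is RNA, and scraped mucosa serves that purpose well. I would worry if I were blotting LAT4, since scraping probably mixes broken cells with digestive proteases and can leave too little intact protein to measure. That job would justify washing the gut and releasing villi in cold EDTA. Proteases do not cut transcripts, however, so I will keep the inherited routine. I will scrape with RNase-free tools, freeze each sample at once, extract in a guanidinium reagent, and check RNA integrity before reverse transcription.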